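Dear Mira,

Culture inserts are meant to show whether cells can exchange lipid without touching, by keeping them apart with a porous sheet. They can miss an exchange that unfiltered donor medium reveals, possibly because the sheet also stops large lipid-carrying particles.

Implanted catheter pieces, used to test antibiotics, can mislead too. A useful drug may fail on whole tubes but succeed on split ones, probably because ingrown tissue blocks its way. Either negative may reflect a blocked path.

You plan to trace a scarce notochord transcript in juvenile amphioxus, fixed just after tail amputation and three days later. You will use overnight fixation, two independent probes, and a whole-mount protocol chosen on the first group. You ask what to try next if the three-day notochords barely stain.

Your method would be tuned on exposed tissue and then applied to covered tissue, where less reagent arrives and targets seem to dwindle. Healed epidermis could be your porous sheet or plug, making persistent expression look transient. Xenopus notochords suffer this within a day of amputation; for amphioxus, I only suspect it.

Bypass the covering first by hybridizing on sections, which should reveal any concealed transcript. If they do, retune your whole mounts on three-day animals. Begin with what works in healed frog tails: 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and a full day in BM Purple with levamisole. Then adjust digestion until the notochord stains and the regenerating tip stays intact.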